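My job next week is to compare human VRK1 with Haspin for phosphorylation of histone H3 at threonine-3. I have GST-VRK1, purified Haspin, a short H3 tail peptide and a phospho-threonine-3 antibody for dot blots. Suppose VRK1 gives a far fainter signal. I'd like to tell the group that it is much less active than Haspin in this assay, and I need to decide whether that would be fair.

Above all, I need to compare equal molar amounts of the kinases under matched conditions, with the antibody signal below saturation. I'll use the same peptide concentration, ATP concentration and reaction time, and subtract a blank without enzyme.

Does the GST need to come off? It would if I were crediting VRK1 with radiolabelling of free H3 protein. There the fusion gives a band that drops out of detection after cleavage, while its labelling of BAF carries on unaltered. I would also want both enzyme forms for any new substrate.

But I am using a short peptide and an antibody. In that format, FLAG-tagged VRK1 has much the same weak activity as GST-VRK1, so the fusion already has a GST-free counterpart that agrees with it. Making another preparation wouldn't change this comparison.

I'll use the stock I have. If the dots come out as supposed, I'll report that VRK1 is much less active than Haspin on threonine-3 in this peptide assay.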